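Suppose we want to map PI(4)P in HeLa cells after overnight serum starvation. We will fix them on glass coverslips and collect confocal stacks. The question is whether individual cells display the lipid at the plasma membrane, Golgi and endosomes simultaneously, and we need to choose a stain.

A pool appears only if it survives processing and the reagent binds it. Antibodies reveal the plasma membrane with saponin or the Golgi with digitonin, so neither preparation answers a question about one cell. Recombinant, fluorescent SNAP-P4C reveals all three pools with saponin.

Crediting the probe alone would require assuming that cells, fixation and staining made no difference. Since the patterns come from separate experiments, that step is unproven. It follows that we should copy the conditions along with the reagent:

1. Apply 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, leaving it for 20 minutes at room temperature.
2. Rinse twice and quench for 20 minutes in PBS with 50 mM ammonium chloride.
3. Wash on ice with 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. Incubate on ice for 45–60 minutes in that buffer plus 5% BSA, 0.5% saponin and 500 nM probe.
5. After three cold washes, post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.

We therefore prepare one sample, include a Golgi marker and record all three pools in each stack.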